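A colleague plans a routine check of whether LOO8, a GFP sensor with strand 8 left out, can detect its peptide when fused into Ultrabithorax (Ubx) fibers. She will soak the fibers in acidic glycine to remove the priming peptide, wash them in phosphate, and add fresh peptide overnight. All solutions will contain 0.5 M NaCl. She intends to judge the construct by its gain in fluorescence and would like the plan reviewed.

The final image will contain two kinds of light: fluorescence that survives stripping, and fluorescence from emptied sensors that take up new peptide. Only the second shows sensing. After stripping and washing at 0.5 M NaCl, that contribution is insignificant, so she could reject a usable construct. The likeliest explanation is that negative residues around the pocket stick to positively charged Ubx and shut the peptide out.

The essential change is 1.0–1.25 M NaCl in the strip and washes, which restores the response whatever the mechanism. She should not round up to 1.5 M, where background is high and cannot be distinguished from signal.

1. Prepare fibers from 10% LOO8-Ubx and 90% plain Ubx. This lowers residual fluorescence by a variable amount, but also weakens the signal and will not restore sensing alone.
2. Select diameters of 10–20 µm. Thick fibers hold more background, and very thin ones break.
3. Strip for 10 minutes in 0.1 M glycine-HCl, pH 2.0, containing 1.0–1.25 M NaCl.
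4. Wash three times for 10 minutes in phosphate, pH 8.0, also containing 1.0–1.25 M NaCl. It remains open which stage requires the salt, so both get it.
5. Incubate half the fibers overnight at 25°C with 120 µM peptide in phosphate containing 0.5 M NaCl. Incubate the rest without peptide.
6. Image both sets at identical settings. She can expect signal-to-noise to go from around 1 to around 3.

Detergents are no substitute, since they give no recovery at 0.3 M NaCl. A longer protocol combining them with high salt and other additives reaches about 3.5, a gain she does not need for this check.

She should go ahead with the revised strip and washes, and accept the construct if the fibers given peptide clearly outshine the controls.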